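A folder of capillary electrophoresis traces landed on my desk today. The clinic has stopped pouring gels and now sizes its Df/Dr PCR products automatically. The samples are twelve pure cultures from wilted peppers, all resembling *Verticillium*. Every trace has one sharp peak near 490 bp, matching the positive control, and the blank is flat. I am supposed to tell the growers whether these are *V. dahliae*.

Normally I would match each peak to the control and sign off, but that only establishes product length. *Gibellulopsis nigrescens* also lives on pepper, looks similar and can yield a 490 bp Df/Dr product. The primers have picked up *V. isaacii* and *V. longisporum* A1/D1 too. A better detector cannot make them more selective.

So I need ITS1/ITS4 sequences from all twelve. I will align clean reads with authenticated references for the ten *Verticillium* species and *G. nigrescens*, trim to a common length and root a bootstrapped tree on *Gibellulopsis*. Simply taking the best database match could mislead me.

Because ITS misses *V. longisporum* A1/D3, I also need A1f/A1r. I can report *V. dahliae* where an isolate clusters with that species and lacks the 310 bp A1 product while the positive control shows it. Until then, the growers get "presumptive".

The cross-reaction is not well characterised, so I will try to borrow known *G. nigrescens* DNA and see whether it gives a peak here.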